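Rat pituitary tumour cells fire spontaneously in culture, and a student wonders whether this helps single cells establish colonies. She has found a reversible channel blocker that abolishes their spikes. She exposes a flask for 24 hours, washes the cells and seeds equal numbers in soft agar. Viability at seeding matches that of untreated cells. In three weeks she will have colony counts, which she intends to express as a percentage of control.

Start from how a colony arises. It is counted only if its founder and descendants survive and divide for weeks, so the count reflects activity throughout that period.

As a simple model, write ln(C/C₀) = k(A − A₀). Here C is the colony count, A is average activity in the agar, and C₀ and A₀ are the vehicle values. The question is whether k is positive.

Pretreatment assumes that A stays below A₀. However, the blocker leaves with the wash, and silenced cells can compensate by raising their excitability. If they overshoot on release, A exceeds A₀, and a positive k produces extra colonies. Anyone who believes the cells are still inhibited will infer the wrong sign. The design must therefore hold activity down until counting.

1. Seed three arms: vehicle, blocker maintained in the agar and every feed, and 24 hours of blocker followed by washing. The maintained arm tests whether firing is needed.
2. Repeat these arms with non-excitable cells. A response there suggests an effect unrelated to spikes.
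3. Establish which way A moved. Measure the activity marker phospho-CREB before treatment, during block and at several times after washing. Confirm by patch clamp or calcium imaging where possible.
4. Count colonies and divide each arm by vehicle. Normal viability at seeding cannot substitute for this slower outcome.
5. Conclude that firing promotes colony formation if verified, continuous block gives a ratio below one while the non-excitable cells are unaffected. A washout ratio above one fits the same conclusion.

This reversal is known from neuroendocrine lung cancer cells, where excess firing is inferred from signalling and growth. Pituitary cells and a different blocker need their own check, which step 3 supplies. Resting the cells before seeding is no assured remedy, because the duration of the overshoot is unknown.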